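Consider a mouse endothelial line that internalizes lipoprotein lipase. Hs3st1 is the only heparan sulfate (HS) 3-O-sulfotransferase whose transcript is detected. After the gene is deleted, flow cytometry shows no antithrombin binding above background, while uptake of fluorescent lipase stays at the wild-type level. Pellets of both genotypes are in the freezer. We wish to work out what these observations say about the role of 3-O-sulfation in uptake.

Write the total 3-O-sulfated material as T = A + B, where A comprises motifs that antithrombin recognizes and B comprises the rest. Background staining implies that A is near zero but places no limit on B. Nor does qPCR, since products can exist where transcripts are undetectable. Hence both tests can be negative while T stays large, perhaps three-quarters of its original measured value. That proportion is poorly established, so we must determine it here.

First, B must be measured in the chains themselves. We digest about four million cells of each genotype with protease, add a carbon-13-labeled recovery standard to reveal losses, and purify the HS by anion exchange followed by desalting.

Second, motifs can change independently, so each needs its own reference. We add carbon-13-labeled 3-O-sulfated oligosaccharides spanning several motifs, apply heparin lyases I and II, and then add labeled disaccharides.

Third, the lyases leave many 3-O-sulfated sites inside tetrasaccharides. After 2-aminoacridone derivatization, our LC-MS/MS must therefore cover these alongside disaccharides.

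Fourth, a fragment and its labeled counterpart respond alike, which gives:

native amount = standard amount × native area / standard area.

We compare each 3-O-sulfated species across genotypes and divide the knockout sum by the wild-type sum to obtain the fraction retained within our panel. Other structures stay unmeasured. We also check recovery and N-, 2-O- and 6-O-sulfation.

It follows that unchanged uptake excludes a requirement only for what was lost. For now, that means Hs3st1-dependent, antithrombin-binding HS. Had uptake fallen partly, rescue by active but not catalytically inactive enzyme would establish a contribution, while the remaining uptake might still use B.

Finally, antithrombin cannot be relied on to block B. We instead test HS dependence with heparinase, then compare synthetic oligosaccharides differing by just one 3-O-sulfate in binding and uptake competition. Any preference applies to that motif and could arise from charge alone.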